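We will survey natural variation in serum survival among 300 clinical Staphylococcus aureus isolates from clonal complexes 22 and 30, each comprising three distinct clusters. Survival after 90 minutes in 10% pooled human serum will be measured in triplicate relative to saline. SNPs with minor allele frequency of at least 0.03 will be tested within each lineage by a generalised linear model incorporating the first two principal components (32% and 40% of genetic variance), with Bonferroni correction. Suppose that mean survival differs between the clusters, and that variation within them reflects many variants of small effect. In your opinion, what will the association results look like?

Because S. aureus is largely clonal, many SNPs simply mark clusters. With cluster means differing, an uncorrected analysis would associate all of these with survival. The question is whether two principal components are enough to prevent that.

Three clusters require two axes to separate them, and the leading components will ordinarily capture these deepest divisions. The correction thus suits the stated structure and should absorb the differences in mean survival, along with any real effects of variants fixed between clusters. More components or a mixed model might reorder the weak signals and reduce modest inflation from close relatives. For that choice to change the main finding, there would need to be a sublineage with a large survival shift of its own, which many small effects give little reason to expect.

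Power is then the limit. With roughly 150 isolates per lineage and a few thousand SNPs, the Bonferroni threshold will be around 0.00001. A variant would need to explain roughly 12% of the remaining variance to have even an even chance of passing. Small effects fall well short, and an allele at 3% frequency occurs in only four or five isolates. Triplicates reduce assay noise but add no independent genomes.

Expect largely flat Manhattan plots, with about 5% of SNPs or somewhat more nominally significant, often in linked blocks, and few or, most likely, no associations surviving Bonferroni correction in either lineage.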